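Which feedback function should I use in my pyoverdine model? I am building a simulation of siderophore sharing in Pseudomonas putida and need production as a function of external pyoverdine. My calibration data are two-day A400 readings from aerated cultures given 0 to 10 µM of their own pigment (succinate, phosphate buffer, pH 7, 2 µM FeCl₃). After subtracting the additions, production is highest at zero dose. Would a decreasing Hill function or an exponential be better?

Hold off on either, because the feedback could have the opposite sign. With that ferric chloride, zero-dose cells are likely iron-limited and already strongly induced. Supplying pyoverdine improves their iron supply, and your fit would mislabel that as direct negative feedback.

Collect a calibration series that starts from repression. Add the pigment to iron-free medium, followed by newly dissolved, filtered FeSO₄ to 2 µM. This order lets binding occur before precipitation. Ferrous sulfate alone can keep synthesis negligible through two aerated days, with no chelator. Its generality is uncertain, so check that your zero-dose cultures grow unpigmented, adjusting iron if they don't. Keep a parallel ferric series, and calculate net µM as A400/0.019 minus the dose for a 1 cm path.

If production rises above the ferrous baseline, model iron repression and pyoverdine stimulation separately. Include a 1 µM dose, and expect that larger ones may add little, because the response may track the iron-pyoverdine complex. Treat receptor-mediated feedback as an assumption, since these endpoints cannot prove it, and collect time courses before fitting rates.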